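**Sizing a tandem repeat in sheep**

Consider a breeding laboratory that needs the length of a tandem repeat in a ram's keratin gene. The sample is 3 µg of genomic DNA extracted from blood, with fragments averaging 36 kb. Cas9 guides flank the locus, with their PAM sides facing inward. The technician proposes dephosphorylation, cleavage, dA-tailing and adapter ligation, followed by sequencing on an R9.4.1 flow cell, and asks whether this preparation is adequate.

A quick verdict that this preparation needs an extra blocking reaction would be mistaken, and would cost hours and some DNA. That precaution belongs to amplified cDNA. Its short molecules present a great many 3′ hydroxyls, which survive phosphatase and seem to pick up adapters that then occupy pores without delivering sequence. Such samples are treated with terminal transferase and ddGTP beforehand.

The deciding quantity is the number of ends:

Picomoles of ends ≈ 3 × micrograms ÷ mean length in kilobases.

The ram's DNA is genomic and averages 36 kb, giving 3 × 3 ÷ 36, or 0.25 pmol. An equal mass of 1.5 kb cDNA would carry 6 pmol, which is twenty-four times as much. With so few background ends, phosphatase provides adequate suppression.

The technician should therefore proceed as proposed. Dephosphorylate the DNA, inactivate the enzyme, cleave, tail, ligate, clean up and load. The inward-facing guides already favor reads running into the repeat. Monitor the pores as in any run, and measure the repeat from reads spanning both flanks.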